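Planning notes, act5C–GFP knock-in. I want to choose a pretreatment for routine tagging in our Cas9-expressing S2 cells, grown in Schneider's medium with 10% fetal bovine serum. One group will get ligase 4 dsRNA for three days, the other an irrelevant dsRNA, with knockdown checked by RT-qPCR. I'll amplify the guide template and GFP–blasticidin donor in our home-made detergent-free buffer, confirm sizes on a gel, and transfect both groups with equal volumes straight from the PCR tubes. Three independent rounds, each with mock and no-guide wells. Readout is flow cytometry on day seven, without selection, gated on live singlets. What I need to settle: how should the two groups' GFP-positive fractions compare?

I'll follow the DNA from the PCR tube onward. It leaves with salts, primers, nucleotides and polymerase, and I wonder whether these could spoil transfection. Detergent would be the worrying passenger, because it disrupts lipid complexes and membranes, but this buffer has none. A few microlitres of reaction are diluted roughly a hundredfold in the well, leaving negligible extra salt. Leftover primers may occupy some reagent, but they would have to prevent most delivery to obscure the comparison, which is unlikely after a productive PCR. Splitting the same reactions between groups makes any loss common to both.

Inside the cell, much of the DNA is degraded or never reaches the nucleus. The surviving guide template is transcribed, and Cas9 cuts act5C. That break can be repaired from the donor or closed by end joining, often with an indel that prevents recutting. Depleting ligase 4 leaves more breaks available for homologous repair. Could the depletion be too weak? Serum can reduce dsRNA uptake, but S2 cells take it up readily, three days allows protein to decline, and RT-qPCR will reveal a failed knockdown. Polymerase theta-mediated joining remains, so some breaks will still escape tagging.

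Unused donor can linger or integrate elsewhere, so I ask whether it could glow. Assuming the usual promoterless GFP tag, it needs an in-frame landing in an expressed gene, which is rare. Free donor is also heavily diluted by day seven, and the no-guide wells measure that background. Without selection, untagged cells stay in the denominator, and the abundant actin fusion should be easy to detect.

I expect the ligase 4 group to have the higher GFP-positive fraction, by roughly twofold as a loose estimate, with both probably at a few percent or less and no-guide wells near zero. I would use the unpurified products as planned, compare background-subtracted fractions within each round, and adopt the pretreatment if the gain holds.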